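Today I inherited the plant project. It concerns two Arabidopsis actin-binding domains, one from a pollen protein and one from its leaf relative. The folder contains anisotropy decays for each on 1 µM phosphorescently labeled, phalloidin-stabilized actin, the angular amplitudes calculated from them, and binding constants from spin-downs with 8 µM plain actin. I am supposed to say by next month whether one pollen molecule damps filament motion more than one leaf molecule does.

My answer will be an angle change divided by an occupancy, and nobody has measured that occupancy at 1 µM. I could calculate it, but pelleting constants are only apparent and may shift when actin is diluted. An occupancy overestimated twofold would halve that domain's apparent effect and could create a tissue difference from nothing.

Would the quadratic binding equation rescue me? It handles depletion, which I need, but still assumes that the constants carry over. Could I check just one domain? No, because one can behave while its relative does not.

So I will spin both with 1 µM labeled, stabilized actin, in the cuvette buffer at the cuvette temperature, across every titration point. Eight times the volume will preserve the pellet size. That gives me v, domains bound per protomer. I will then plot amplitude against v and compare the initial slopes.

This kind of failure is sparsely documented and unexplained, so I cannot just apply a factor. If the old curves overlay my new points, I can keep using them within that range.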